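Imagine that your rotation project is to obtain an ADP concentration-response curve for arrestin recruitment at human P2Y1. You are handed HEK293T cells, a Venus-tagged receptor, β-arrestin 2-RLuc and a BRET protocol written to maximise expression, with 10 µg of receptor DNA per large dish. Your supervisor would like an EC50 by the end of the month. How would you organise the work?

Find a lower receptor dose before you attempt the curve. At high expression, P2Y1 has recruited arrestin before you add ADP, so the baseline is raised and you have no detectable rise to fit. Spontaneous receptor activity is probably responsible, though locally released nucleotides could contribute. Using less receptor works in either case.

So, in week one, transfect dishes with 10, 1 and 0.1 µg of receptor DNA, and a fourth with none. All four get the same arrestin plasmid amount, and you check that their donor luminescence matches. Treat samples from each with vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2179. Read at 15 minutes.

Judge the baseline against the dish without receptor, and each drug against its own vehicle. At the top dose, expect MRS2179 to lower the signal while ADP does nothing visible. Further down, you lose the MRS2179 response and gain an ADP response, though not necessarily its full size.

Keep the top dose for inverse agonist experiments, and build your curve at the dose where ADP gives the clearest reproducible rise.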